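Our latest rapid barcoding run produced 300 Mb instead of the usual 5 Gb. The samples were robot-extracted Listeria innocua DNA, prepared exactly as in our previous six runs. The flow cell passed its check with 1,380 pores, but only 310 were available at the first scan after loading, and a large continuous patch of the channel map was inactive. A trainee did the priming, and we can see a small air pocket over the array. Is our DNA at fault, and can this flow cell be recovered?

Your DNA is very unlikely to be at fault. The immediate pore loss, dead patch and visible bubble point to air introduced during priming. Pores exposed to air are permanently lost, but the survivors may be usable.

1. If it is still sequencing, let it finish, as moving the bubble can kill more pores.
2. To reuse it, wash it without pushing the bubble across the array, then repeat the flow cell check. A few hundred pores could handle a small job.
3. Run the full batch on a new cell, using leftover library or the same extracts.

Before priming, have the trainee set a P1000 to 200 µl and dial up to 220 to 230 µl in the priming port until buffer enters the tip. Practising on a spent cell helps.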